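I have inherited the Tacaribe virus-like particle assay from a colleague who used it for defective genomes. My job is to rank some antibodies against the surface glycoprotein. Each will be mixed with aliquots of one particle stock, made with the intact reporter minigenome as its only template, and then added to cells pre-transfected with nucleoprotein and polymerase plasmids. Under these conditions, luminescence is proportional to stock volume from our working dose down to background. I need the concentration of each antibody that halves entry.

The main thing is to keep the helper-transfected targets and give every well the same particle dose, within the range where light tracks input.

I did stop to think about those helpers. They can mislead when the question is whether a defective genome's inhibition passes into target cells. Such genomes probably compete for limited nucleoprotein and polymerase, so supplying plenty can hide their effect. For that question I would read untransfected cells first.

Here, though, no competing genome was added, and the antibodies act on entry, before replication begins. Extra polymerase cannot rescue a particle that never gets in. The proportional response also tells me that a plateau is not flattening differences in delivery.

So I will run the standard protocol, with serial antibody dilutions, an irrelevant antibody, no-antibody wells, and background wells. After subtracting background, I will divide each reading by the no-antibody mean, fit a dose-response curve, and report the concentration at which the fraction reaches 0.5.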